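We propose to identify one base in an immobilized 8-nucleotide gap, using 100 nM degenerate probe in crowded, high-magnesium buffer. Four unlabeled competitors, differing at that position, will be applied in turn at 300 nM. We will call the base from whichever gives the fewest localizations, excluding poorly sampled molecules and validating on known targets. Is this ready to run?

Review: Signal lost to a rival can mean fewer visits or shorter ones, which matters whenever the loss is converted into a rate. Complementary oligos at 100–600 nM can shorten probe dwell without a toehold, possibly by displacement. Reports are mixed, so anyone extracting kinetics should check dwell and total binding with matched and mismatched competitors.

This proposal, however, asks only which competitor suppresses most. Blocking and shortening both lower localizations, and both favor the matched competitor, so dividing the loss between them cannot change the call. Run it as written, with the threefold excess, and take the lowest count of the four.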